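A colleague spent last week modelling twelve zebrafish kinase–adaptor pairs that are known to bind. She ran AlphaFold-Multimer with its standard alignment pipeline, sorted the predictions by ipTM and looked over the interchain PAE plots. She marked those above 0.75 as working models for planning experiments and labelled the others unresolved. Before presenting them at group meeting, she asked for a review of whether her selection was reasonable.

Keep the ipTM ranking. It is the usual way to assess these predictions, and looking at interchain PAE is a sensible companion to it.

Rescoring would be called for if she had run two chains through monomer-trained AlphaFold2 with unpaired alignments. That network's confidence was learned on single chains, and its wrong dimers often consist of well-folded partners that scarcely meet. For such models, interface energy after constrained relaxation tends to distinguish near-native poses from incorrect ones better than pTM or interface pLDDT does. Even there, findings are mixed and should be checked against known structures.

She used AlphaFold-Multimer, however, which was trained on complexes and reports ipTM specifically to assess how the chains are placed relative to one another. The case for energy does not automatically carry over, and it gives no reason to overrule her selection.

She should describe 0.75 as a tentative threshold and compare her models with any solved relatives. She can present the selected poses as working hypotheses, just as she intended.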